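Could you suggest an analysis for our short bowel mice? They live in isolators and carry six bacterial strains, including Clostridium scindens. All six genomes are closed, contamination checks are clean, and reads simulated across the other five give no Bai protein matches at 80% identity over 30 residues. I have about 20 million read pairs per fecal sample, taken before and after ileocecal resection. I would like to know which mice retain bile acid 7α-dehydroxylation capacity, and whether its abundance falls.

The standard analysis is to sum reads matching the bai genes, and its weakness is that bacteria without the pathway can contribute matches. In stool from short bowel patients, baiA, baiB, baiCD, baiF and baiH can turn up together despite almost no secondary bile acids, probably because they belong to large enzyme families. There you would rest the call on baiE, use baiG and baiI as optional support, and broaden the references while keeping thresholds strict.

Your other five strains give no matches, however, and you know every member of the community. Nothing is present to supply misleading homologs, and there is no unknown producer for your references to miss. Go ahead and sum the hits.

1. Trim the reads, and remove mouse reads and technical duplicates.
2. Align to the eight Bai proteins of your own C. scindens strain. Keep the settings at 80% identity over 30 residues, since those are the ones your simulation covered.
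3. Count each read pair once and add the counts across genes. Divide by the combined gene length in kilobases and by the millions of microbial read pairs.
4. Report capacity as detected where counts clearly exceed those in your blanks. Every gene is informative here, so a sample with few hits need not include the short baiE gene.
5. For samples without hits, work out what you could have missed. Expected fragments are roughly read pairs × carrier abundance × combined gene length / genome length. Solving for three fragments gives an approximate 95% upper limit on abundance.
6. Compare each mouse's normalized value after surgery with its own baseline, allowing for shared cages.

The result describes the relative abundance of the pathway. If you also want to know how active it is after resection, measure deoxycholic acid in the pellets.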